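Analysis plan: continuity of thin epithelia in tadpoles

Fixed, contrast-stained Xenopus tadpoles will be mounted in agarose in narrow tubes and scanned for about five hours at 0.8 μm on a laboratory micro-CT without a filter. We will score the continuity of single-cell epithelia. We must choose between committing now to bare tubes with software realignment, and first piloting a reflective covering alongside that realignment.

We will run the pilot. Realignment cannot correct tissue that changes shape, and a smeared epithelium could be scored as a gap. In chick embryos in cocoa butter, a reflective wrap can improve thin-layer sharpness and signal and lessen collapse. Our tissue and medium differ, so the benefit needs checking here.

The covering will be three layers of aluminised Mylar, totalling about 120 μm. Exposure will be set through it to allow for X-ray filtering, then held constant. One spare will be scanned covered first, and another bare first. Every scan will receive reference-scan drift correction.

The main outcomes will be edge sharpness and epithelial signal against background. Collapse will be secondary, since it may persist between scans. Cavity shapes will come from confocal images made before staining, as no covering reverses preparation damage.

If both second scans are worse, we will suspect cumulative damage and compare fresh specimens scanned once each. If bare scans are as good in both orders, we will omit the covering. If covered scans win both times, we will cover every study tube.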